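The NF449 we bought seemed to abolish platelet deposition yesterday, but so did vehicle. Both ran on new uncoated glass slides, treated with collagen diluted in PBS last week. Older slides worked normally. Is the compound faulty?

Probably not. Vehicle failed too, so this run tells you nothing about the NF449, and my best bet is that there was little usable collagen on the slides.

The likeliest cause is the PBS. Fibrillar collagen such as Horm is kept in an acidic diluent, and at neutral pH it can clump and coat poorly, especially after a week's storage. Dilute it fresh to 100 µg/mL in the supplier's diluent, coat for an hour at room temperature or overnight at 4°C in a humid box, then rinse and block with 1% BSA for 30 to 60 minutes. Use the slides within a day, and never freeze the stock.

Next comes the new glass, since batches differ in surface residue and how well they hold protein. Clean it with detergent or acid alcohol, rinse thoroughly in pure water and dry it before coating. If the older slides came precoated, plain glass may simply be a poorer surface.

To tell these apart, coat old and new glass with both last week's dilution and a fresh one, then run untreated blood from one donor over all four. Failure that follows the old dilution points to the collagen, while failure that follows the new slides points to the glass. If all four work, suspect storage of the coated slides, yesterday's blood or the vehicle, and compare vehicle with untreated blood. If none works, try a new collagen vial and another donor. Check each slide under phase contrast first, as you should see an even scatter of fibres, and you may spot the problem without using any blood.

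If you need data meanwhile, go back to the older slides and their coating method. Retest the NF449 once vehicle gives normal thrombi, expecting a partial reduction at P2X1-selective concentrations. Include apyrase, because P2X1 desensitises readily during blood handling and a good antagonist can then look inactive.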